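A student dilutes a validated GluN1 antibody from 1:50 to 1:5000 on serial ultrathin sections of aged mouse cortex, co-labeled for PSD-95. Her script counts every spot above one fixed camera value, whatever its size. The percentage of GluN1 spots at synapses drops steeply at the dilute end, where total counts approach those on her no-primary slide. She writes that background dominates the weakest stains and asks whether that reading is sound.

**1. What would a hasty verdict get wrong here?**

It would reject her explanation on the grounds that a validated antibody's synaptic fraction should stay level during dilution. That expectation applies when images are normalized individually and puncta are filtered by size, and even there the evidence is limited. Under those conditions, synaptic and nonsynaptic detections fade together, so the fraction conceals the loss of synapses.

**2. Which fact settles her case?**

Her script accepts anything above a fixed brightness. As the antibody is diluted, real puncta sink below that value, while autofluorescence and secondary antibody specks keep being counted. A shrinking signal is divided by a total that has a constant floor, so the fraction falls. Her no-primary slide shows that floor directly.

**3. How should she proceed?**

She should keep her interpretation and finish the titration normally. For each dilution, she divides synaptic spots by all GluN1 spots, discards conditions resembling the control, and selects a stain with a high fraction and plentiful synaptic labeling well above background.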